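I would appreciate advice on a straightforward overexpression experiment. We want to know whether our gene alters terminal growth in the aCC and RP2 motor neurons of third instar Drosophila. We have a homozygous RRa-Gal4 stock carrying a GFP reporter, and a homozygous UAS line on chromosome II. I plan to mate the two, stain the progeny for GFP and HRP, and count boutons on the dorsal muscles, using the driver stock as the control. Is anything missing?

Labeled boutons appear wherever Gal4 drives enough reporter to detect, and with RRa-Gal4 in late larvae that depends on copy number. One driver-GFP chromosome typically shows aCC on muscle 1. Two also show RP2 on muscles 2, 9 and 10. Your progeny would have one and your controls two, so you would probably miss RP2 and confound the comparison.

To study both cells, keep that chromosome, D, homozygous. Make UAS/UAS; D/D through double balancers, mate it to D/D, and compare the UAS/+; D/D larvae with D/D. Exclude any balancer carriers using markers scorable in larvae.

If aCC is enough, keep your cross, score muscle 1, and outcross the driver to wild type for the control. Bear in mind that RP2 may still express in embryos and first instars.

Reports from different labs are inconsistent, so first stain a small batch of your chosen genotype and record how often each muscle has green terminals. Then verify overexpression cell by cell, and count only boutons belonging to the neuron in question.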